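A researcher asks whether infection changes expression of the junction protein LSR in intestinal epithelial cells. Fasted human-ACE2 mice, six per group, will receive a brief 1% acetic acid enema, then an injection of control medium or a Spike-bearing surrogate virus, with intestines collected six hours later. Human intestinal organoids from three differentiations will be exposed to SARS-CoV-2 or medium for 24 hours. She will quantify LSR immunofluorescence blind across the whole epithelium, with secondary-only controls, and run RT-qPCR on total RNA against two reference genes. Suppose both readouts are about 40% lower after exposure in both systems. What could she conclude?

Lower staining and lower messenger RNA point to reduced LSR expression. Because staining is measured across the whole epithelium, it is worth asking whether dead cells that have lost their protein could produce the fall while living cells remain unchanged.

For that to explain the result, roughly 40% of the measured epithelium would have to be dead, devoid of LSR and still in place, over and above any damage in controls. That would be conspicuous destruction, and it is unlikely within six hours in mice or 24 hours in organoids, particularly as intestinal epithelium normally expels dying cells. The acetic acid can injure the lining, but both mouse groups receive it and the organoids receive none.

The RNA result also argues against this explanation. Dead cells lose reference transcripts along with LSR transcripts and contribute little intact RNA, so the normalized value mainly reflects surviving cells. Nonspecific loss from dead cells would not be expected to lower that ratio by 40%. Blind scoring and secondary-only controls further support the staining measurement, and the organoids show that the effect occurs with authentic virus in human cells.

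She can conclude that exposure lowers intestinal epithelial LSR expression by about 40%, at both the RNA and protein levels, in human organoids given SARS-CoV-2, with a matching decrease in mice given the Spike-bearing surrogate.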